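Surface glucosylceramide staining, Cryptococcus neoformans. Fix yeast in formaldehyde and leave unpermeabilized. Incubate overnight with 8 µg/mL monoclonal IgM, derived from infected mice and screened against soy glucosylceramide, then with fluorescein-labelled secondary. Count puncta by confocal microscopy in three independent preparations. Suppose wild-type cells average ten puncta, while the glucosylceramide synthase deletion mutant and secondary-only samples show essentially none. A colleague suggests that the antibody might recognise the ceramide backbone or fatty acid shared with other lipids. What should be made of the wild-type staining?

Read the wild-type staining as glucosylceramide-dependent and as good evidence for antibody-accessible glucosylceramide at the cell surface, in about ten patches per cell.

The colleague's suggestion is reasonable for an antibody screened against a single lipid, but the deletion mutant tests it directly. Glucosylceramide synthase adds glucose to ceramide, so cells lacking it still make the ceramide precursor, along with inositol-containing sphingolipids and their usual fatty acids. If a shared backbone or acyl chain were enough for staining under these conditions, the mutant should retain signal. It shows essentially none. Cross-reactivity could explain that only if the other lipid also vanished or became hidden on deletion of this enzyme, and nothing here points that way. The antibody may well contact part of the ceramide as well as the sugar, which is compatible with specific recognition.

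The blank secondary-only sample excludes the detection reagent and autofluorescence as sources of the puncta. Report the mean and spread across the three preparations as surface glucosylceramide puncta per cell, with both controls alongside.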